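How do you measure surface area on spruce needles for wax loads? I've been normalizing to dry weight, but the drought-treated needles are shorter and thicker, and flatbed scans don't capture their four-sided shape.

I'd keep scanning, but convert projected area to total area with a factor measured from cross sections, separately for each treatment. Thicker needles have less surface per gram, so dry weight alone could hide a wax increase or suggest a false decrease.

Take 10 to 15 fresh needles per tree, matched to the wax sample in age and crown position. Scan them, then cut thin razor sections at a quarter, half and three quarters of their length. Holding them in a slit in foam or carrot helps keep the cuts square. Photograph the sections with a stage micrometer and trace the perimeters in ImageJ. Mean perimeter times length gives each needle's surface area, and dividing by its scanned area gives your factor. Expect somewhere around 2.5 to 4, depending on shape and how the needles lie.

Then scan the needles you use for wax at 600 to 1,200 dpi, ideally with transmitted light to avoid shadows, and multiply by the factor. Keep the threshold constant and don't let them dry first, because they shrink. If you're worried about rubbing off wax, scan a matched subsample and scale by fresh weight.

If tracing is too slow, treat the section as a rhombus and measure its two diagonals, a and b. The area is then 2L√(a² + b²), where L is needle length. This underestimates rounded needles, so check it against a few tracings from each treatment. For hundreds of samples, you can instead estimate area from displacement volume and total needle length, though that also needs a shape calibration.

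Your existing data are probably recoverable. Measure area per gram of dry weight on matching needles from each treatment, and divide your wax per gram by that. Report both, along with wax per needle if you have counts, so readers can see whether drought changed the amount of wax or just the surface it covers.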